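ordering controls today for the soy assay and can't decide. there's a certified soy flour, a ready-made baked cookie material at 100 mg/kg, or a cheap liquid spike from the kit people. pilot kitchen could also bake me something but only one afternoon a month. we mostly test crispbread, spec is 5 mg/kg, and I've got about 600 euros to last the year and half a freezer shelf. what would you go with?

I'd have the pilot kitchen bake crispbread at 5 mg/kg plus a blank, and buy the certified flour to dose it. That checks extraction from your own baked product at the level where you make decisions.

Match the units to your spec (soy protein or flour), use a stepwise premix, allow for water loss, and bake the blank first. Grind, mix and freeze single-use portions. A kilo of each should fit your space and last the year. Test ten portions in duplicate for homogeneity, then set chart limits over several runs.

Add the cheap liquid spike for troubleshooting and as a stopgap until baking day. Skip the cookie, since recovery from baked food can be much lower at 5 mg/kg than at 100, so it could look fine while you pass failing crispbread. To see whether recovery shifts around your spec, add small batches at 2.5 and 10 when the kitchen has time. Put any leftover money towards a proficiency test.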